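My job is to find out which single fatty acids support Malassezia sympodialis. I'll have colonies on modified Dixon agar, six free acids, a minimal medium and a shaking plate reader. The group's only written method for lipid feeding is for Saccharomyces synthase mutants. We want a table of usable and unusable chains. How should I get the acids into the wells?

These nutrients barely dissolve, so something must carry them, and the tempting choice is whatever works in the familiar organism. But success with a carrier doesn't necessarily travel between species. If it fails in mine, each "unusable" in my table could really describe the additive.

The Saccharomyces choice is commonly Brij-58. With it, lipid-starved M. furfur and M. pachydermatis don't grow even on 1 mM oleic or palmitic acid, whereas both acids work well in 1% Tergitol NP-40, which supports nothing alone. Since the reason is unknown, I can only suspect that M. sympodialis behaves likewise.

So I'll settle the carrier first. I'll suspend colonies in water without Tween and try three days of lipid starvation, because carry-over may explain the weak growth once credited to Brij. Then I'll compare 1% Tergitol NP-40 and 1% Brij-58, each with and without 1 mM palmitic acid, diluted from warmed tenfold stocks. Returning some cells to Dixon medium will check that this species survives starvation. If neither carrier works, I'll repeat with oleic acid. The full panel will go into a carrier that gives growth with the acid and none without, and Tergitol is my first candidate.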